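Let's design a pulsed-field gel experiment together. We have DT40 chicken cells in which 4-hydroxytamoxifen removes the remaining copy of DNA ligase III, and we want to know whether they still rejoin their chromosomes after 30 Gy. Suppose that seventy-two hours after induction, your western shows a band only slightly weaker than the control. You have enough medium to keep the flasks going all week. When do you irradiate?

Many of you will want to wait. But an antibody recognizes a piece of protein, whether or not that protein can seal DNA. In these cells, extract ligation activity collapses by days 2 to 3, while the band is just starting to fade. Around day 4, apoptosis begins, and your gel starts collecting DNA from dying cells.

So ask the enzyme to do something. Give 0.5 to 2 micrograms of whole-cell extract 50 nanograms of linear plasmid, with ATP and magnesium, for an hour at 25 degrees. Remove the protein and look for joined products on agarose. That sets your clock. It doesn't answer your repair question, because living cells also use other ligases.

Not every lab gets the same result, so check yours. Put extracts from days 0, 2 and 3 through both the blot and the assay, next to dilutions of day 0. You should see joining drop ahead of the band and recover when you add purified ligase III. With that in hand, irradiate between hours 72 and 84.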